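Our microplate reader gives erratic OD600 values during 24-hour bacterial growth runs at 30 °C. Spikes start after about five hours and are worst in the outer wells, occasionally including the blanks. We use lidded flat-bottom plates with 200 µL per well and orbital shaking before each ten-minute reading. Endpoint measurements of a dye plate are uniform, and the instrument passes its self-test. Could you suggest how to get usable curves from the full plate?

My best bet is condensation on the lid. Droplets take hours to build up, then scatter light as they grow, merge and move, which explains both the spiking blanks and the clean dye endpoint. To confirm it, run a lidded plate of sterile medium overnight and inspect the lid as soon as it comes out. Read it, swap in a dry lid and read again. If the odd values disappear, you have your answer.

If your reader allows it, set the top heater 1 to 2 °C above the bottom. Prewarm the reader, medium, plate and lid, and keep the instrument away from draughts. An anti-fog coating also works well: cover the inside of the lid with a few millilitres of 0.05% Triton X-100 in 20% ethanol for 30 seconds, drain it and let it dry completely in a sterile hood. Moisture then forms a clear film instead of beads.

The next suspect is splashing or bubbles from shaking, which would show as medium on the lid or froth in the wells. Drop to 150 µL, shake more gently and allow about ten seconds of settling before each read. The shorter light path will lower your ODs by about a quarter, so keep the volume consistent between experiments.

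Evaporation also hits outer wells hardest, although it usually causes drift rather than spikes. Compare corner and centre volumes after 24 hours. If the edges are noticeably lower, tape the lid's perimeter or use plates with a water-filled moat, which keeps all 96 wells available.

Should spikes persist, try an optically clear, gas-permeable seal instead of the lid, checking that growth is unchanged. Filling the outer wells with water is the last resort, as it leaves only 60. Before running real samples, test one culture across the whole plate with a few scattered blanks, and look for flat blanks and matching edge and centre curves.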